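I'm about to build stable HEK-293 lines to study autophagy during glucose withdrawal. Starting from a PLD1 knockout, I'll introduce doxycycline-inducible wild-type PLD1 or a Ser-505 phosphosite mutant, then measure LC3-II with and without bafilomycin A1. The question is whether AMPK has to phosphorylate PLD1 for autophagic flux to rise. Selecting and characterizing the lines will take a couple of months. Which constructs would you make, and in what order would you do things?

Build three lines, carrying empty vector, wild type and S505Q. The choice of glutamine matters most. The standard alanine replacement seems to leave PLD1 without basal lipase activity at this site, though that rests on casual observation. If your mutant were inactive, reduced autophagy could simply reflect having no functional PLD1, and you would learn nothing about phosphorylation.

1. Sequence each complete construct, so that a second mutation doesn't get built into a line.
2. Before selection, transfect the knockout cells transiently and assay lipase activity in full medium, with an expression blot. Subtract the vector value and compare mutant with wild type at matched expression. S505Q should be similar.
3. Withdraw glucose and measure Ser-505 phosphorylation and lipase activity. Expect wild-type activity to roughly double, while S505Q shows neither phosphorylation at that site nor stimulation.
4. Select several independent lines per construct, titrate doxycycline to equalize PLD1 levels, and repeat the basal and starvation assays.
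5. Measure flux as the difference in normalized LC3-II with and without bafilomycin, in both fed and starved cells. Compare the starvation-induced increase across the lines.

For any other phosphosite you add, start with alanine and put it through step 2. Try glutamine there only if independent alanine clones are inactive despite normal expression.

Is glutamine sure to work? At Ser-505 in HEK-293 cells, it does preserve basal activity and block both AMPK phosphorylation and activation, so you have good grounds for choosing it. That doesn't guarantee the behavior of each stable line, which is why you repeat the assays, and its success at other sites is an open question. Whether autophagy changes is what your experiment will find out.

Go ahead with S505Q, and take into the autophagy assays only those mutant lines that keep basal activity while losing phosphorylation and stimulation.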